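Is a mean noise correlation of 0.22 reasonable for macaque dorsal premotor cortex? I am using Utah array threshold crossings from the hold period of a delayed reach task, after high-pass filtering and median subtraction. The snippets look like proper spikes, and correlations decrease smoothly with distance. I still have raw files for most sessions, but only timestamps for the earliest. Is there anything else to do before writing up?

It could be real, but a true value near 0.13 with 10% shared artifacts would give the same number. Residual background can send multiple electrodes over threshold at once, and both of your reassuring observations are compatible with that.

Look at how often crossings on two channels land within ±0.5 ms. Chance is the second channel's rate times 1 ms, so 2.5% at 25 spikes/s.

If you see a widespread surplus, whiten before thresholding. Take your preprocessed voltage X, eigendecompose its channel covariance as EΛEᵀ, and set W = E(Λ + εI)^(−1/2)Eᵀ with a tiny ε for stability. Use WX to locate events over 3σ, then refit W on the stretches of X free of them. Apply this background-based matrix throughout and begin with a −6σ threshold. Throw out anything beyond 20σ and the shallower of minima within 0.2 ms.

How much this matters across labs is not well established, so redo your distance plots both ways, equalizing rates if they decline. Surplus coincidences should largely go while the snippets stay healthy. Your timestamp-only sessions cannot be whitened, so report their excess coincidences and flag affected correlations as possibly inflated.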